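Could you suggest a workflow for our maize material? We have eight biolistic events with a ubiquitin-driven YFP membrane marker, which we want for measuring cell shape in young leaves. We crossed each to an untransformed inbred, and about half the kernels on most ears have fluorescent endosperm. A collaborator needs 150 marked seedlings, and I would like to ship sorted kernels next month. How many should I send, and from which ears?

Spend the coming fortnight finding out which ears give fluorescent leaves. Your 1:1 ratios suit a single expressing locus in endosperm, but the embryo may carry that locus without expressing it, even under a ubiquitin promoter. Bombarded wheat gives around nine expressing seedlings per ten bright endosperms, with some events giving none. I would not assume the same rate for maize.

1. Number about 60 bright and 20 dark kernels per event, germinate them, and score each first leaf.
2. For each event, calculate p, the fraction of seedlings from bright kernels that have fluorescent leaves. If all 60 agree, the 95% upper limit on failure is about 3/60, or 5%.
3. Use PCR on dark seedlings to tell silent carriers from noncarriers.
4. Choose two or three events with high p. Divide the seedlings wanted from each by p and by its germination rate, then add a margin. No quantity will suffice where p is zero.

Ask your collaborator to make the final choice on leaf signal.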